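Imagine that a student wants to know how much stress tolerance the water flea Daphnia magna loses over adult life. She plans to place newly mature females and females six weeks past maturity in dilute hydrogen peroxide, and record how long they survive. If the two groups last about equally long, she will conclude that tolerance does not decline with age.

**1. What is wrong with the usual comparison of one young and one old group?**

It assumes that tolerance is greatest at maturity. In C. elegans, resistance can climb first, so much that new adults fare worse than old ones on some oxidants. Equal survival at two ages is therefore compatible with a large rise followed by a large fall.

**2. Can she borrow a better reference age from worms?**

No. Even in worms, the peak depends on the stressor and conditions, and different labs get different results. She should regard the peak in Daphnia as unknown until she has checked her own cultures.

**3. What should she do?**

She should stagger cohorts so that females 0, 1, 2, 4 and 6 weeks past maturity are tested together, in at least three biological replicates. A parallel heat assay will show whether the ranking is specific to peroxide. For each stressor, she should report the fractional loss as 1 − (median survival at six weeks ÷ median survival at the best age), keeping newly mature females as the reference only where they are at the peak.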